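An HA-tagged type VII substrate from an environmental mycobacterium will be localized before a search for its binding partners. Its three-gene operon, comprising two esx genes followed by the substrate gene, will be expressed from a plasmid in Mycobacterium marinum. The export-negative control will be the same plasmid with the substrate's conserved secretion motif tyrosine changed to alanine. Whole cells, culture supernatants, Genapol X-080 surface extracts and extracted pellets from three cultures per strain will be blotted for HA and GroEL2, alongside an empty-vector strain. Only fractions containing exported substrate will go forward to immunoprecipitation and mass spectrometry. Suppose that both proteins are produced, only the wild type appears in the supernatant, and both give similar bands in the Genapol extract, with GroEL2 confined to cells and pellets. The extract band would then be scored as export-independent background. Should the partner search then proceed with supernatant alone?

The supernatant result looks trustworthy to me. Both proteins are made, only the wild type is released, and the absence of GroEL2 argues against lysis. The tyrosine is therefore needed for the substrate to accumulate in the medium. Scoring the extract band as background requires something more, namely that the mutant never leaves the cytoplasm.

Why, then, is it in a surface extract? General leakage during Genapol treatment should bring GroEL2 with it, and none appears. Antibody cross-reaction would show in the empty-vector lane. Provided that lane is clear, I have real tagged protein in a fraction with no detectable cytoplasmic contamination. Genapol might be extracting unexported protein associated with the inner membrane, which GroEL2 would not report. But the protein might also be on the surface in both strains.

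Nothing here excludes that second reading. The mutant strain has intact secretion machinery, and the plasmid still supplies two Esx proteins. Type VII substrates commonly travel as complexes, and an Esx partner can carry a secretion motif of its own. Such a partner could take the mutated substrate across the envelope, with the alanine impairing only its release or its stability in the medium. Conservation of the tyrosine does not prove that changing it blocks all export of this protein, especially in a foreign host. If export continues, similar extract bands are just what I would see, and I would be subtracting exported protein as background.

That error would shape the whole search. Partners that hold the substrate in the capsule or outer membrane are likely to stay with the cells, so a supernatant pull-down could recover the Esx proteins, look successful and miss the surface interactions altogether.

I cannot tell from these blots which reading is right, so I would not proceed with supernatant alone. I would keep the Genapol extract in the search, first confirming exposure by protease treatment of intact cells from both strains, with an inner membrane protein serving to show that the protease stayed outside.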